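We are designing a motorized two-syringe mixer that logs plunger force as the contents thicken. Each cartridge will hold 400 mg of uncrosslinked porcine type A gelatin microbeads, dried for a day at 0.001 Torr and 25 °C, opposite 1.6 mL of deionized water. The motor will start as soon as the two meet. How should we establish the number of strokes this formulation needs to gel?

Your planned powder would overstate the strokes needed. High vacuum makes these beads several times slower to wet, even without heating, and the resulting delay in gelation applies whether a hand or a motor drives the plungers.

For any vacuum-dried stock, program a 60-minute rest in the water before mixing, which gives stiffness comparable to that of equally soaked air-dried beads. For your immediate start, dry thin layers in ventilated air for 24 hours at 25 °C and about 25% relative humidity, skip the vacuum entirely, and set the stroke count using that powder.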